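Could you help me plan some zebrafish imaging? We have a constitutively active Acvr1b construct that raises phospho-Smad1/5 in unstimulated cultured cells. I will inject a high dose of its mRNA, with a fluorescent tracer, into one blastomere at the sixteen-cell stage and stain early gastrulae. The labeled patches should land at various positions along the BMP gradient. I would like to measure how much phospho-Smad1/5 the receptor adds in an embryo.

Allow for patches that lose signal. Each contains whatever BMP signaling survives plus your receptor's direct output, and excess Acvr1b could reduce the former by monopolizing shared type II receptors. Forecast those contributions separately. Look for losses ventrally and gains dorsally, against matching positions in tracer-only embryos, because pooling could cancel them.

If ventral patches dim, co-inject acvr2b mRNA, and inject it alone as a control. Restored staining would favor competition for that partner. It would not prove this still tentative mechanism, since additional Acvr2b might also amplify your construct.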